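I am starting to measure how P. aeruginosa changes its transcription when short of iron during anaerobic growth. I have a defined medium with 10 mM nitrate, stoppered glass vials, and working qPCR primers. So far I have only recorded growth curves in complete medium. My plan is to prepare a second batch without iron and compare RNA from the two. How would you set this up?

Nitrate-respiring P. aeruginosa given no iron nearly stops growing but scarcely induces PrrF or pvdS. Sparse, iron-poor cells can therefore lack the very response you want. Keep the iron and add calprotectin, which binds Fe(II) yet permits growth and strong induction.

1. Supplement your nitrate medium with 5 µM Fe(II), 6 µM zinc, 0.3 µM manganese, 0.1 µM copper, 0.1 µM nickel, and the 1 mM calcium that calprotectin needs.
2. Transfer the protein into 20 mM Tris, 100 mM NaCl, pH 8.0. Divide A280 (1 cm) by 18,450 for heterodimer molarity.
3. Compare 10 µM protein against buffer alone in acid-washed, oxygen-purged vials.
4. Start replete precultured cells at OD600 0.05 and collect them after roughly 8 hours at 37°C.

Experience elsewhere is mixed, so confirm that your cells keep multiplying while PrrF, feoB, and phuR rise. Check that nirS exceeds aerobic levels, and follow znuA and mntH2 for effects of other metals. Avoid judging success by pyoverdine, pvdA, or total cellular iron, which may all stay unchanged.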